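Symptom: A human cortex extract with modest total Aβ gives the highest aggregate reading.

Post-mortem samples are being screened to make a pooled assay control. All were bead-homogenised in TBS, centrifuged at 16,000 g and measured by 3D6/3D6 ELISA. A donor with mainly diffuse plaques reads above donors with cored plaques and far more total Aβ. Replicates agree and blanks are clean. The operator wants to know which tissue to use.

The reading may be correct. Homogenisation can probably disperse diffuse plaques into fragments that survive 16,000 g, while dense cores sediment, so total Aβ can mislead. This explanation is tentative and comes from mice, so check your own tissue. Respin part of each extract at 100,000 g and assay it beside the original. A large drop indicates sedimentable aggregates, which should not be counted as small oligomers. For a strong low-speed control, use the diffuse-plaque tissue and mix while aliquoting. For an ultracentrifuged control, rank the donors again, because their order may reverse.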